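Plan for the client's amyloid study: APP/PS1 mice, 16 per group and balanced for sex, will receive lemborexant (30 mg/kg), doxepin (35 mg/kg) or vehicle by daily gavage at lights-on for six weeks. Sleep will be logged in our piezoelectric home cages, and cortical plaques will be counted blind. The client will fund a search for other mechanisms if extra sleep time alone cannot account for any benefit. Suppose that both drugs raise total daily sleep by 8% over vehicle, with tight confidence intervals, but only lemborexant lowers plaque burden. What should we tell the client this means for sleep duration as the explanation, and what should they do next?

Each mouse is gavaged at lights-on, settles after handling and absorbs the drug during its usual rest period. Vehicle animals share that disturbance, so it doesn't explain a difference between drugs. Balanced sexes and blind counting also protect the plaque comparison, and I will take the supposed difference as a real one between the drug arms.

What reaches the sleep log, though, is a pressure signal. The cage infers sleep from stillness and regular breathing, which works well in untreated mice. Doxepin at 35 mg/kg has antihistamine, antimuscarinic and adrenergic effects, and a sedated but awake mouse could be scored as asleep. Lemborexant could also be misread, but there is no reason for the errors to match. An 8% gain on roughly eleven hours is only about fifty minutes, so modest misclassification could supply much of it. Tight intervals would not reveal that bias.

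The signal is then summed over the day, discarding when sleep occurred, how fragmented it was and which stages it contained. Orexin blockade tends to preserve or increase REM, whereas tricyclics can suppress it. Those differences would not undermine the client's test, because timing and quality are themselves explanations beyond duration. Doxepin might also offset a real sleep benefit through another action, so even equal sleep gains would not show that duration contributes nothing.

The funding decision thus rests on whether both drugs really added the same amount of sleep. If doxepin mostly added quiet wakefulness, duration alone could still explain the whole plaque result.

I would tell the client that the result suggests, but does not establish, that extra sleep time is insufficient. Before funding the mechanism search, they should measure sleep by EEG and EMG in a small APP/PS1 cohort under the same three repeated dosing regimens. Sedation being scored as sleep is an unproven risk, but I think it plausible enough to hold the spending.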